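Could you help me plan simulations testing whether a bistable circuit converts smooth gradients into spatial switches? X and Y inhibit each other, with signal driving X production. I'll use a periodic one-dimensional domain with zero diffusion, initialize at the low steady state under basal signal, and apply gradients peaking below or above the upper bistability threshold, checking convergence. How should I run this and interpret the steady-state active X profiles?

With zero diffusion, every position is an independent copy of the circuit. That suits your question, because any jump must come from local kinetics. Weak diffusion would round it into a front of width roughly √(D/k), where k is the relaxation rate. The front could creep to a new position within the bistable range, but a switch persists provided the gradient spans that range.

First find both saddle-node thresholds by continuation or slow up-and-down sweeps. Set basal signal below the lower one, equilibrate, and apply a smooth periodic bump. Integrate with a stiff solver until derivatives are negligible, then confirm that doubling the duration and refining the grid change nothing. Points near threshold settle slowest.

A peak below the upper threshold should give a low, smooth X profile, even where the signal enters the bistable range. A peak above it should give a high-X, low-Y domain with two abrupt edges where the signal crosses that threshold. Overlay both profiles on the bifurcation diagram. That contrast demonstrates conversion of a smooth gradient into a spatial switch.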